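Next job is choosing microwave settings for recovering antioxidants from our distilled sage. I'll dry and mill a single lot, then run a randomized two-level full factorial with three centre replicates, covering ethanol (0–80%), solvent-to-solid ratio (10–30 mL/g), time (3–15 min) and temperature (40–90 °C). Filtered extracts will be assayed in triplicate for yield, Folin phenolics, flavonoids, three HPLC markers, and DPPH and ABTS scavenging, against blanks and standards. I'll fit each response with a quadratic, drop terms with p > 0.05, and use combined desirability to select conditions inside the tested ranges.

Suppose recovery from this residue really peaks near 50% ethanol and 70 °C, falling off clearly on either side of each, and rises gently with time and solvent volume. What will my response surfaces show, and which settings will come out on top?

A wrong optimum could emerge here despite clean blanks, accurate standards, tight replicates and an excellent fit. Pruning might retain a chance term or discard a gentle time effect, but noise would have to rival the clear ethanol and temperature effects to move the settings far. That is unlikely with one milled lot.

Working further back leads to the design, which has 16 corners and three centre runs. In coded units, every factor's squared term equals 1 at every corner and 0 at the centre. The four squared terms are therefore identical columns, and only their summed coefficient can be estimated. This limitation is certain, however precise the assays are.

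The centre, at 40% ethanol, 65 °C, 20 mL/g and 9 min, lies near the true peak and will stand well above the corner average. The data will show strong curvature without revealing which factors cause it. Software will reject the full quadratic, report a single curvature term, or assign all the curvature to whichever squared term it keeps.

If ethanol gets that term, the surface will be a ridge at roughly 40–50% ethanol, with temperature driven to an edge, probably 90 °C. If temperature gets it, the ridge will lie near 65–70 °C, with ethanol probably driven to 80%. These models fit equally well, as does one that wrongly bends time or solvent ratio. Dropping curvature altogether favours a corner, and combined desirability inherits whichever error was made.

The surfaces will thus show ridges or tilted, possibly twisted planes, and will not locate the true peak. With ethanol entered first, the likeliest winner is roughly 45% ethanol, 90 °C, 30 mL/g and 15 min, which will underperform its prediction. Adding eight face-centred axial runs, each taking one factor to its low or high limit with the others central, separates the squared terms. That 27-run design should place the optimum near 50% ethanol and 70 °C, with time and solvent at or near their upper limits.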